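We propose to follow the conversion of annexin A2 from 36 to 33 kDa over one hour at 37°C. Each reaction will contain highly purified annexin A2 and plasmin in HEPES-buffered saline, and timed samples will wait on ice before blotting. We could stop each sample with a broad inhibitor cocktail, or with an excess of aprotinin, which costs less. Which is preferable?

**Review.** Relying on one inhibitor made me pause, since a reaction continues if another catalyst can take over. That happens in endothelial cultures with serum. A chymotrypsin-like activity, probably from the serum, can produce most of the 33 kDa form, and plasmin produces a similar fragment, so protection there takes chymostatin plus α2-antiplasmin.

But that requires a second protease, and your tubes contain neither serum nor cells to supply one. Plasmin is the only enzyme present, and aprotinin inhibits it well, so the cocktail would add only expense. Stop the samples with aprotinin, and attribute the fragment to plasmin.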